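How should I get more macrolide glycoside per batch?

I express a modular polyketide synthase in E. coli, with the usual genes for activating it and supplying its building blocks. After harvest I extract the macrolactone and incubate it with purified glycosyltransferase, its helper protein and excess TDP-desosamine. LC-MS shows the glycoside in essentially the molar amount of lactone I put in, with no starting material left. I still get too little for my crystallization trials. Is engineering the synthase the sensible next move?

People normally take complete conversion as a cue to make more aglycone, which can mislead when the same cells also make the sugar. In such strains, adding a TDP-deoxysugar pathway can itself slash polyketide production without leaving any aglycone behind. You would detect that by dividing molar glycoside plus aglycone by the aglycone from a matched strain without sugar genes. A value far below one would send you to delete the pathways competing for the sugar precursor.

You, however, attach the sugar after harvest, using a donor that you add in excess. Your culture already is the strain without sugar genes, and the host's competing enzymes have no access to your reaction. Since the moles going in match the moles coming out, lactone supply sets your yield. So yes, work on the synthase.

1. Establish a baseline lactone titre from three independent cultures. Spike a known amount into blank broth and extract it, to check that you are not losing material before the reaction.

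2. Introduce an editing thioesterase, which clears stalled units from the synthase, and test a range of expression levels.

3. If your construct uses substitute docking domains, try the native ones. Plan on a modest benefit from this and from the thioesterase, probably under a doubling each. Support for those sizes is slim, so let your own flasks decide.

4. Run each change against its parent in biological triplicate, then stack the ones that help. Grow a larger volume to cover any remaining shortfall.

5. Scale the enzyme and donor with the extra lactone, and confirm that the reaction still finishes. Use separate standards and recovery checks for lactone and glycoside, as the amino sugar affects both signal and partitioning. Judge success by the absolute amount of glycoside per batch.

You have no need for sugar pathway knockouts in this process.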